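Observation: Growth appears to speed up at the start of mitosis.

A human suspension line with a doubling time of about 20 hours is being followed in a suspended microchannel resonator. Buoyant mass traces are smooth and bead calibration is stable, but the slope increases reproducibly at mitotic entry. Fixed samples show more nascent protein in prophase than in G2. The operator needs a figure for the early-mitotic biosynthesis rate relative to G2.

Remeasure the slope with mitotic swelling inhibited, and confirm that the inhibitor leaves translation unchanged. Cells enlarge by roughly 10–20% after mitotic entry. The water weighs almost nothing in medium, but accompanying solutes can register. Your cells gain under 1% in 15 minutes, so a tiny uptake matters, even alongside a real rise in translation.

1. Add vehicle or 10 µM EIPA, a sodium–proton exchange inhibitor, one to four hours before mitosis. Keep it present and weigh about once a minute.
2. Adjust the dose until volume or density shows suppressed swelling with normal G2 growth. If your entry marker relies on swelling, verify the timing independently.
3. Fit mass against time for the final 30 minutes of G2 and the first 15 minutes of mitosis, dividing each slope by its window's mean mass. Check with sliding fits of 4–10 minutes that the mitotic window ends before the slowdown approaching metaphase.
4. Divide each cell's mitotic rate by its G2 rate. The inhibited ratio is your better proxy for net biosynthesis. Subtract its mean from the mean vehicle ratio to estimate the swelling-associated share.
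5. Give both conditions ten-minute O-propargyl-puromycin pulses. Identify prophase cells as positive for both phospho-histone H3 and cyclin A, and normalise to G2 cells in the same sample. Do not enrich by mitotic arrest, which suppresses growth.

If the excess vanishes and translation holds, report it as swelling-associated and give translation separately. If translation also falls, you cannot separate them. An excess that survives verified inhibition makes increased biosynthesis more plausible. Expect the near-zero accumulation around anaphase to remain.

Support for this control is thin, and ion uptake is only a proposed mechanism. EIPA also affects intracellular pH and macropinocytosis, and secretion remains uncorrected. Test your own stock instead of subtracting a fixed percentage.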